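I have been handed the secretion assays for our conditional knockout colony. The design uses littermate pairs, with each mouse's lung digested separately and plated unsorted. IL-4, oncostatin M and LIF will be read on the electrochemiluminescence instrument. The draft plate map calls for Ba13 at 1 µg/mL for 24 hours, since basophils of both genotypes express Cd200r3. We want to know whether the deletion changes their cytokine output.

A rushed run could make both genotypes look unresponsive, and I might wrongly call the gene irrelevant. Ba13 at this dose tends to release none of these cytokines from lung digests, whatever the RNA says, and changing readers won't fix that. I will substitute MAR-1 against FcεRIα at 1 µg/mL, with no priming and isotype wells for every mouse. Harvest moves to 3 hours, when background is lower and LIF is still raised. Other groups report inconsistent outcomes, so I will first compare both antibodies on a control littermate.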